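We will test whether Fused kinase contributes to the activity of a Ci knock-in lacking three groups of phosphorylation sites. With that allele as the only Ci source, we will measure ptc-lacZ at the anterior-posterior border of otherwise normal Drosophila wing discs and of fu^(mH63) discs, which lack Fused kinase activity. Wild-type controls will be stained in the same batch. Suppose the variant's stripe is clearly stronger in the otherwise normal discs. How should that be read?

We will read the difference at face value. Site mutants can misleadingly appear unresponsive when membrane-tethered Fu is overexpressed in clones lacking Cos2. These discs retain Cos2 and have no added Fu, and at the normal border Fu activates even variants missing several sites. We will therefore normalize each stripe to the control borders and compare the two genotypes directly. Borders can hide partial defects, so we will not claim that the response is fully normal. A clearly weaker stripe in fu^(mH63) discs will be reported as showing that Fu kinase still activates this variant.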